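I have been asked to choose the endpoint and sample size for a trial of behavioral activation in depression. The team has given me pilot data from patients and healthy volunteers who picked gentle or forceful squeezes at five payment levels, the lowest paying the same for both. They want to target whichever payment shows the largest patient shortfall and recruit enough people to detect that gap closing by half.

The equal-pay trials catch my eye, because anyone squeezing hard there may be doing so throughout. Such people can be roughly three times as frequent among patients. They would lift the patient curve and mask a shortfall at high payment, so I could pick the wrong endpoint and size the trial around a distorted gap. Random effects may not absorb them.

Labs disagree on this imbalance, so I need the pilot's own counts. I will plot individual curves, tally always-hard and always-easy choosers separately by group, and run Fisher's exact test. Next I will fit a mixed logistic model (group, payment, their interaction, age, sex, and participant intercepts and slopes) with and without them. The team gets both sets of gaps and confidence intervals, at each payment and for highest minus lowest.

Dropping more always-hard patients lowers their mean automatically, so a gap that appears afterward describes only flexible choosers and could be optimistic. I will calculate sample sizes both ways and have the protocol name its primary analysis. If that requires n flexible patients and about a quarter are flagged, we must recruit n/0.75.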